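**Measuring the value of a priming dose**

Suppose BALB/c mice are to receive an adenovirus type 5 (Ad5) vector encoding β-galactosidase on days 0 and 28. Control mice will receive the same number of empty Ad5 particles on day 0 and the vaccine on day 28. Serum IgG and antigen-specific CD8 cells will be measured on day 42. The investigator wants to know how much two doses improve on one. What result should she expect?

She should expect a gap that exaggerates the advantage of two doses. In mice, earlier exposure to Ad5 usually reduces or abolishes antibody and CD8 responses to an antigen that Ad5 later encodes. Her controls will therefore probably respond less well than mice simply vaccinated once.

The primary comparator should receive buffer on day 0. The full design is vaccine then vaccine (A), buffer then vaccine (B), empty vector then vaccine (C), and buffer twice (D). The prime's total benefit is A−B. Her planned comparison gives A−C, which equals (A−B) + (B−C), so any suppression in the controls is credited to the prime.

Results differ between laboratories, and antibodies occasionally rise instead, as binding antibodies to Friend virus antigens do in CB6F1 mice for unknown reasons. She should therefore estimate C−B separately for IgG and CD8 cells, with confidence intervals and two-sided tests. A negative value shows how far her original comparison would overstate the benefit.

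She should run all four groups and report A−B as the improvement over one dose.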